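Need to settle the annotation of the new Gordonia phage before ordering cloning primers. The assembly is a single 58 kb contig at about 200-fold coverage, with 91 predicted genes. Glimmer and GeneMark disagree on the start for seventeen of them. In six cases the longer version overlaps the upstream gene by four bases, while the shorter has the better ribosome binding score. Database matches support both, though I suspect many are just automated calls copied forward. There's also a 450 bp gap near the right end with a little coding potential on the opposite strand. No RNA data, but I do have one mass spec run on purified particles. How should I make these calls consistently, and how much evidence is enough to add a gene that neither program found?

I'd favor the longer start in those six cases, because four-base overlaps suggest translational coupling, which makes ribosome binding scores less informative. Apply one order of evidence throughout, recording each decision:

1. Search your spectra against a six-frame translation, allowing semitryptic peptides. Confident upstream peptides exclude shorter starts, but missing peptides prove nothing.
2. Use Starterator to find starts conserved across relatives, which avoids counting copied annotations.
3. Keep all strong coding potential, minimizing gaps and questioning overlaps beyond 30 bp.
4. Break ties with binding scores.

Add a gene given two confident unique peptides, or a plausible ORF with coding potential plus conservation or a convincing HHpred hit (above 90% probability). A lone strand switch with weak potential isn't enough, so otherwise leave your gap empty. Such gaps often hold promoters, but check for tRNAs too.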